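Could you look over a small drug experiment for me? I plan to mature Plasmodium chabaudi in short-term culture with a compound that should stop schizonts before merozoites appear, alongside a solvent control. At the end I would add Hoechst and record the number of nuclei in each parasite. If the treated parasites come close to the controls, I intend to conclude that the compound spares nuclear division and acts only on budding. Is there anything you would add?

Add Giemsa smears from the same cultures. In arrested Plasmodium berghei pbsip2 knockouts, over a third of schizonts can exceed ten Hoechst foci while only a few percent exceed ten Giemsa nuclei, probably because separated chromosome sets share nuclei. That is reason to check your species and compound.

Score both stains blind with the same bins, compare each with its solvent control, and report "Hoechst foci" and "Giemsa nuclei" separately. Should they diverge only in unsegmented parasites, image the nuclear envelope before you claim that the compound spares division.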